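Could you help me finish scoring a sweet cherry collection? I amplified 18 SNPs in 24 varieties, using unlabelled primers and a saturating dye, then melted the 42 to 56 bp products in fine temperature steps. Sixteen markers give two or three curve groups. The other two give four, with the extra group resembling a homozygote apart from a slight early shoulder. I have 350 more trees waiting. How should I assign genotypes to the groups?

Leave the extra groups uncalled, because merging them with their nearest neighbours could turn heterozygotes into homozygotes. A variant beneath a primer, even at its 5' end, can delay copying of one chromosome. Fewer heteroduplexes form, and the curve drifts toward the homozygote of the perfectly matched allele.

1. Inspect normalised and derivative curves for all 18 markers, expecting one heterozygote shape each.
2. Rerun the odd samples to exclude loading errors.
3. Where the shape persists, use outside primers to sequence about 500 bp around the SNP in an odd sample, a normal heterozygote and a homozygote. The short product is useless here because your primers have overwritten their sites.
4. Compare every base of both sites with your primers. If either site varies, replace the marker. If it is essential, move the primer and revalidate, or genotype by sequencing.
5. Before scaling up, replicate the retained assays and sequence members of each group, including apparent homozygotes, since complete dropout looks normal.

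Evidence for the 5' effect is limited, so let the sequences guide your decision.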